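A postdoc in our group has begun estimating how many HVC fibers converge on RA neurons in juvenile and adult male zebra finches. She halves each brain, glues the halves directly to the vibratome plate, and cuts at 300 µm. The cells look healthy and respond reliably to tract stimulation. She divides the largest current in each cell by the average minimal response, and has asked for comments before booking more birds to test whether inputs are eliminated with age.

The calculation is reasonable, but the mounting may be lowering its numerator. Gluing the midline face straight onto the plate produces parasagittal slices, which can lose HVC axons that an oblique cut would spare. It is no protection that both nuclei lie a similar distance from the midline, since the fibers need not travel in that plane. Healthy cells and reliable responses are also compatible with a partly severed tract.

She should test the plane before collecting more data. In each of a few birds, one hemisphere should be mounted as before. The other should go on a platform sloping at about 26°, with its cut face against the slope and its dorsal side at the low end. From each set of 300 µm slices, she should use the one showing the most RA, over 600 µm across, and the most entering fibers.

Both halves need identical recording conditions, with fast inhibition blocked, a holding potential of −70 mV, and stimulation about 1 mm dorsal to RA. Her largest current qualifies as maximal only if a stimulus three times stronger fails to increase it. Her minimal response should be the mean of the successes at a failure rate of 25–75%.

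Greater maximal currents in tilted slices, with little change in minimal responses, would show that flat cutting was discarding inputs. This check matters because the case for 26° is anecdotal. If nothing improves, she should make sure the tilt is not reversed and then vary it modestly.

The age series should use one fixed geometry, without pooling slices cut in different planes, as differences in axon survival can masquerade as elimination. She can then divide each maximum by the single-fiber mean for the same age, and compare the answer with the reciprocal of the mean within-cell ratio of single-fiber to maximal current. Her report should state that the counts assume linear summation and are lower limits.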